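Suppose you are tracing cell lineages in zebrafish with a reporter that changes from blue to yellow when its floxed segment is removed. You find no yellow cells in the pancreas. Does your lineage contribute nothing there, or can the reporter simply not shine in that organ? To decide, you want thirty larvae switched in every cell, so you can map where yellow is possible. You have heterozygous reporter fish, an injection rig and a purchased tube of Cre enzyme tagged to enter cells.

Your map is only as good as the switching behind it, since an unswitched patch also lacks yellow. A mother carrying a ubiquitous Cre driver would be the first choice. Without her, you inject that TAT-Cre protein at the one-cell stage, and the number to remember is one nanogram.

Does that sound like a lot? People used to mRNA reach for fifty or a hundred picograms, and they see nothing. The likely explanation is that a message is translated over and over, while injected enzyme is all the embryo will ever get. Even half a nanogram leaves most larvae patchy. So when in doubt, lean towards two. At ten you get complete switching, but only about half the embryos stay healthy.

Now make the solution. Nanograms divided by nanolitres gives micrograms per microlitre, so a 1 nL drop needs 1 µg/µL. Read the mass concentration for your lot. If it is 10 µg/µL, dilute tenfold in ultrapure water, on ice, that morning.

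Next, count eggs. Divide the larvae you want by the healthy fraction times the fully switched fraction. That product is about two thirds, so thirty larvae take forty-five carriers. Call it sixty for safety, which means 120 eggs from an outcross.

Put the needle into the cell itself. Filling the chorion will not work, whatever the tag promises.

On day four, lay the larvae beside uninjected and mock-injected siblings. You want even yellow and no remaining blue. If they are healthy but mostly mosaic, double the dose. If deaths and deformities clearly exceed the controls, come down.

This guidance rests on a single lot and reporter, and we don't know where between one and ten nanograms harm begins. For your line, try 0.5, 1, 2 and 5 ng and keep whichever gives the most usable larvae. Then go and look at the pancreas.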